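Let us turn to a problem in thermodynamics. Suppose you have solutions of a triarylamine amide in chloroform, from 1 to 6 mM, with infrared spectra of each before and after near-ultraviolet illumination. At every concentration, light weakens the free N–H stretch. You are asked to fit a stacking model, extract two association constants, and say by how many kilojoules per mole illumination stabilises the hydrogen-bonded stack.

A quick fit would give you a stabilisation energy that might not exist. It treats all missing free N–H absorbance as hydrogen bonding, but illumination here also makes radical cations. These apparently gather neutral molecules into mixed-valence aggregates, so a few percent of radicals can change the spectra of several times as many molecules. Your bonded fractions could be tens of points too high before fitting even begins. Subtracting the radicals leaves their neighbours miscounted, and finding localised radicals by EPR offers no protection.

So how do you proceed? Measure each solution immediately before illumination, and keep a dark twin with the same age and thermal history, because these solutions can assemble unaided.

For every spectrum, work out α = 1 − A/(cℓε). A is the free N–H area near 3433 cm⁻¹, c is total molecular concentration, ℓ is path length, and ε is the integrated molar absorptivity of the fully dissociated neutral compound.

Then follow the illumination over time. Ordinary stacks absorb near 3290 and 1655 cm⁻¹. Oxidised species absorb very broadly near 3200 and sharply near 1566 cm⁻¹. Notice that both pairs lie below the free bands, so a red shift alone settles nothing.

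Now normalise and overlay the 1566 cm⁻¹ signal, the 820 nm absorption and the EPR radical content, calibrated with TEMPO. If N–H loss follows them, oxidation may account for it. Do check this yourself, since the assignments come mainly from kinetics in two similar compounds.

Report X percent bonding in the dark and at most Y afterwards, an increase of at most Y − X points, alongside the radical content. Some real increase remains possible, but claiming it requires both stack bands to outgrow the dark twin and prompt scattering to agree.

And the free energy? Fit the dark data if they are at equilibrium. The illuminated values are only ceilings, and cannot determine your second constant.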